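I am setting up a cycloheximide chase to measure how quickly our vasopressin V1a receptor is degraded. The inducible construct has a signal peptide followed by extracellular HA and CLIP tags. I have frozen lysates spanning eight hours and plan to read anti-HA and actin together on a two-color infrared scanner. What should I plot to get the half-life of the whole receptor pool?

Probe with anti-SNAP/CLIP and plot background-subtracted (mature + immature) / actin, relative to time zero. Even on denatured samples, anti-HA can overlook the dominant, N-glycosylated form of such constructs, so maturation could masquerade as degradation.

To identify the two bands, add parental lysate and lysate from cells given about 6 µM tunicamycin throughout induction. On the anti-SNAP/CLIP scan, parental cells should lack both, and tunicamycin should replace the upper, mature band with the lower one. This problem is not established for every construct, so test your anti-HA alongside and trust it only if the patterns agree.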